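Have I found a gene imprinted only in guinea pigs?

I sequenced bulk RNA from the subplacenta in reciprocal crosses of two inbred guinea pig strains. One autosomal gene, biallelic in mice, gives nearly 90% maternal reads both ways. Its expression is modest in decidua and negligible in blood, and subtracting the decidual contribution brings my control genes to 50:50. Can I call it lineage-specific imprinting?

You can't yet. Your dissection carries along maternal cells from the invasion front, which make up only a sliver of your decidual reference. A gene concentrated there escapes subtraction while the controls behave perfectly. If those cells supply 80% of its transcripts, biallelic trophoblast gives (1 + 0.8)/2 = 90% maternal reads in both crosses.

Locate the RNA in situ. Signal in adjoining maternal cells makes your ratio uninterpretable, even alongside trophoblast signal. Then measure alleles in trophoblast of confirmed fetal genotype. Pending that, describe the tissue's bias and leave imprinting open.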